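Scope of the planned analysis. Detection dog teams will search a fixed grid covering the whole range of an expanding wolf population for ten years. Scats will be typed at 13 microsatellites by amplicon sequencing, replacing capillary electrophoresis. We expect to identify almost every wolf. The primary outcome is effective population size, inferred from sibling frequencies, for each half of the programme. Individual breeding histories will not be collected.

Most analysts would first clear out relatives across a generous block of grid cells, reasoning that fewer siblings can only raise the estimate. In almost completely sampled wolves, however, expanding the removal distance from 10 to 25 km reduces it by roughly 40%. Dogs and sequencing supply the same kind of dense microsatellite data, so we will limit removal to about one home range. This counters family oversampling and gives estimates close to demographic effective size.

Genotypes will be divided into two five-year cohorts. We will simulate families from our allele frequencies to choose a first-degree relatedness cutoff, starting from 0.45. Distances will be measured between sample coordinates, regardless of cell boundaries. Within each cohort, one member of every pair above the cutoff and no more than 10 km apart will be removed, until no such pairs remain. More widely separated relatives will stay.

We will run COLONY with full likelihood and monogamy, and report each 10 km estimate as the effective size at the end of its period.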